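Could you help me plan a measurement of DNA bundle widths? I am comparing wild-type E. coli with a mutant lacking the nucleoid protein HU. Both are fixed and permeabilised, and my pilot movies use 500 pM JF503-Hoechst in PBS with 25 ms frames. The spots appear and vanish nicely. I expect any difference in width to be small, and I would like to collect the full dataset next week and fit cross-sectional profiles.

Change the buffer before collecting, because localisation error broadens every profile and can obscure small differences. PBS supports blinking but costs photons. Image both strains in freshly mixed 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, brought to pH 8.0 after adding MEA. Your error should shrink by around a third. Thiol-induced blinking is no reason to hesitate, as event lengths barely change. First verify this on one field in both buffers, comparing durations and unmerged nearest-neighbour precision at fixed settings. Then report that precision beside your widths.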